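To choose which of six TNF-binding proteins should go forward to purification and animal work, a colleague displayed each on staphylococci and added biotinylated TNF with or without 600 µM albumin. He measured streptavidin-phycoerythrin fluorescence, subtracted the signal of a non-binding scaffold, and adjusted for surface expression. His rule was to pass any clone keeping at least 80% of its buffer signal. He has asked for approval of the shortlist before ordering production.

The shortlist should wait, because the rule assumes that an unaffected clone would score 100%. Near-physiological albumin can push a binder's fluorescence above its buffer value without moving the non-binding scaffold at all. A partly inhibited clone could therefore pass and consume the production budget.

Repeat the measurement as an albumin titration up to 600 µM at constant TNF. Above all, include at every point an unrelated TNF binder known not to bind albumin. Keep the scaffold control, add an irrelevant binder, and verify that the expression tag has no albumin affinity.

If the negatives stay level, calculate each clone's retention as before, then divide by the reference's retention at the same concentration. Favor clones whose quotient stays near one, and investigate those that fall progressively below it, even if they passed originally. Give no credit for improved affinity on brightness alone.

Support for this effect is limited, and the reference will show whether it matters for TNF. The quotient itself is unvalidated, so compare at similar target occupancy and confirm the shortlist against a second reference.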